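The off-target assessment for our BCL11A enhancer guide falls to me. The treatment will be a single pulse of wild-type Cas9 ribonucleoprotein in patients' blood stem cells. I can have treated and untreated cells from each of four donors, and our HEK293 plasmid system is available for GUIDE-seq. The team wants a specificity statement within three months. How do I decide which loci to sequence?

Inherited variants masquerading as edits would be the usual concern, but each donor's untreated cells take care of that. What bothers me is that the convenient place to search isn't the place where the answer must hold. A stress test bounds real behaviour only if it provokes the same failures, and greater severity doesn't ensure that.

HEK293 with days of Cas9 expression would be my stress test. Its readout can miss uncommon cuts, and stem cells may have other vulnerable sites, perhaps because chromatin, repair and delivery differ. Relying on it, I could report no off-target editing when there is some.

Prediction can find edited sites even when every experimental hit proves negative in primary cells, though it isn't known to be better generally. I will therefore take the union of GUIDE-seq and a COSMID search allowing three mismatches or fewer in the 19 PAM-proximal bases, discarding nothing for being quiet in HEK293. Every locus gets deep-sequenced in the donors' paired samples, at the clinical dose.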